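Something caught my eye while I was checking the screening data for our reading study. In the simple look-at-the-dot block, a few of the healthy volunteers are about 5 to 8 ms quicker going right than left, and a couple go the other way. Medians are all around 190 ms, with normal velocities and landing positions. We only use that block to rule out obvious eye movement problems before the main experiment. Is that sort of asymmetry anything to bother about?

No, that's normal. Healthy people commonly have small left-right differences in saccade latency, and the favoured side varies between individuals. With medians around 190 ms and normal velocities and landing positions, your volunteers are showing just what you'd hope for.

A difference of 5 to 8 ms is also within the sampling noise of a short screening block. With, say, 20 trials per side and a trial-to-trial standard deviation of 30 ms, the difference between two medians has a standard error of about 12 ms, so some of these people would probably swap sides if you tested them again.

What would deserve a second look is a reproducible difference of several tens of milliseconds, particularly alongside slow or consistently inaccurate saccades in one direction. You've described nothing like that, so keep them all in and carry on with the reading study.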